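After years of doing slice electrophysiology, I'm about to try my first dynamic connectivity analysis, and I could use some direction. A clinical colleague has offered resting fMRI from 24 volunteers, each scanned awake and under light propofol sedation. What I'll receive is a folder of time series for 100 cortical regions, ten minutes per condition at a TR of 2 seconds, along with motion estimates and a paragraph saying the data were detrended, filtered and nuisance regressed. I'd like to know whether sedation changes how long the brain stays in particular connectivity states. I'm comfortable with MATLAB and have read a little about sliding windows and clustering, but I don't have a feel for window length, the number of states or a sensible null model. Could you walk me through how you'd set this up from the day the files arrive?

I'd use sliding windows and k-means, but first ask your colleague for the filter band, the exact regressors, and whether both conditions were treated identically. A described step occasionally never ran, so use pwelch to confirm that power drops steeply above any stated upper cutoff, typically 0.1 Hz, in both conditions (detrending alone can suppress the low end). If it doesn't, get unfiltered series and filter them all identically. Plot each scan as a heatmap beside its framewise displacement, and compare motion and static connectivity between conditions. Consider excluding people with over 20% of frames above 0.5 mm.

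Start with tapered 60 second windows (30 volumes), stepped by one volume, and check 44 and 90 seconds. Fluctuations slower than the window create spurious dynamics, so high-pass at about 1/window length. Thirty points estimate 100 regions poorly, so average into 7 to 17 networks, then Fisher transform the correlations.

Cluster both conditions together so that states share definitions, using kmeans with cityblock distance and 50 replicates. Take four states as primary and check three to six. Calculate dwell time and fractional occupancy per scan. Occupancy will be steadier, since ten minutes holds few transitions.

Test sedation by swapping condition labels within people 10,000 times, correcting across states, and check whether the changes track motion. For the null, phase randomise each scan with the same random phases across regions, preserving spectra and static correlations, and rerun the analysis. If surrogates reproduce the effect, those properties suffice to explain it.

Should dwell times depend heavily on window length, try a hidden Markov model, using the MATLAB toolbox HMM-MAR.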